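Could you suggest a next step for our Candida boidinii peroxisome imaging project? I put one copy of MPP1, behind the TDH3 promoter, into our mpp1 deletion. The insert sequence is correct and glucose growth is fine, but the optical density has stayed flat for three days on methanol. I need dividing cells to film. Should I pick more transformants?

Flat curves like yours arise when Mpp1 supply misses its normal surge on methanol. One TDH3-driven copy cannot induce the methanol enzymes enough for growth, so other single-copy transformants should fail too.

Complement with MPP1 under its own promoter and film that strain. If you need TDH3, compare one, two and three verified copies against this control, measuring induced MPP1 and target transcripts, then growth and supernatant formaldehyde over several days. Accept only a dosage matching its growth and clearance. Even three may grow slowly, and growth does not prove normal responsiveness to methanol concentration.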